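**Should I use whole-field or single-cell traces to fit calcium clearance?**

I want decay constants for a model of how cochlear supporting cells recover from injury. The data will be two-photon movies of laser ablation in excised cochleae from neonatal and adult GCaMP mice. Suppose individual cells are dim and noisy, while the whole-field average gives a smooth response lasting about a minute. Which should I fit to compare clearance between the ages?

Use single cells, but first find out how much of their signal is calcium. Excised mouse cochlea can brighten after ablation with no indicator in it, and that response also lasts about a minute. A smooth average could therefore give an excellent fit to light that isn't from GCaMP. The intrinsic brightening is smaller and less frequent in adults, so it could even create an apparent age difference in clearance.

At each age, ablate several sites in about three indicator-free mice with your usual settings. Extract traces in the same way and compare raw fluorescence changes with the GCaMP data throughout the decay.

To get the cell traces, confirm expression with GFP immunostaining and outline expressing cells apart from diffuse patches on standard-deviation projections. Tight outlines can still contain intrinsic light, so they don't replace the control.

If the indicator-free brightening is negligible, fit as usual, averaging cells to reduce noise. If it is appreciable, include that control in every condition and fit only the clear excess in verified cells. Where no clear excess remains, don't put a decay constant into your model.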